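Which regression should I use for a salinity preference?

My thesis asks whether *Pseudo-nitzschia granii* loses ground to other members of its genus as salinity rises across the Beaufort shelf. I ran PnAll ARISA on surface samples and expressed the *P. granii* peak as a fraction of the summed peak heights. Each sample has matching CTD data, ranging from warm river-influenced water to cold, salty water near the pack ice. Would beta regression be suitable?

Best answer: Fitting those fractions now could produce a salinity preference that does not exist. Your primers also pick up *Fragilariopsis oceanica* at 190 bp, and it favors cold, salty water. Wherever it contributes half the fluorescence, your *P. granii* fraction halves without any change within the genus.

Before choosing a model, rebuild the response as *P. granii* height divided by the summed heights of sequence-verified *Pseudo-nitzschia* peaks, omitting samples with none. Unidentified peaks may be other genera, so include them only in a second fit, and sequence any that change your conclusion.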